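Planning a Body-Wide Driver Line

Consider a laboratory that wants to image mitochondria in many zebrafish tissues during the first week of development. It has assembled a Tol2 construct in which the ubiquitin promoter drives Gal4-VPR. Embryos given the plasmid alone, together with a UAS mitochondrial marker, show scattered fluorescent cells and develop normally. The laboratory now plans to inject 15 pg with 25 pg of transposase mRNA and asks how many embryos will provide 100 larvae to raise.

Healthy, sparsely labeled embryos arise when plasmid stays unintegrated and is diluted and unevenly inherited as cells divide. Transposase makes expression broad and lasting. Under those conditions, 15 pg of Gal4-VPR plasmid can be expected to kill essentially all embryos by day five, so scaling up will not supply the nursery.

The most important step is to change the driver. QF-VPR, paired with a QUAS marker, activates comparably, and most embryos tolerate it at that dose. It lacks the middle domain largely responsible for the original QF's toxicity. Because both drivers contain VPR, suspicion falls on Gal4's DNA-binding domain, and milder derivatives such as KalTA4 are no assured remedy. Where Gal4 is obligatory, test restricted or inducible promoters, mRNA for early imaging, or much lower doses, although none is known to be safe. Treat comparison groups alike.

Next, establish the dose. The ranking should hold in zebrafish, but the thresholds derive from one laboratory. Inject 1, 3, 7.5 and 15 pg with transposase, allotting about 100 embryos from three clutches to each condition. Classify larvae as normal, deformed or dead through day five. Run transposase alone and a frameshifted driver with transposase alongside them. Good health in both controls assigns any toxicity to the driver protein.

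Divide the 100 larvae required by the fraction of injected embryos that are healthy and fluorescent, and add a margin. If that fraction approaches zero, redesign, because the exceptions probably make little driver.

For the permanent line, prefer a heat-shock or tissue-specific promoter. QF-VPR is itself harmful at high doses, and ubiquitous lines can be hard to found and too weak to use. Begin induction with one-hour shocks at 37°C from day two. Lastly, verify that survivors and their offspring label mitochondria brightly enough for the intended imaging.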